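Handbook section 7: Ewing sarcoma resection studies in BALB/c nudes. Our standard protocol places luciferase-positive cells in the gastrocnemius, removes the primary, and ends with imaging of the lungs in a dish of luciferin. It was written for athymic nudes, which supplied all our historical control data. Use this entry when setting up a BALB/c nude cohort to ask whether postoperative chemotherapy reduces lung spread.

1. Register histological incidence as the primary outcome. In this host, expect metastases in roughly half of controls but hardly any luminescence, because deposits can remain too small to detect.
2. Run about ten untreated animals first, ideally with athymic comparators. The expectation comes from one cell line, and other laboratories' results are mixed.
3. Remove primaries at 0.8–1 cm³ and note the date. Slow growth may signal small metastases, and extending follow-up may not help.
4. Fix all lungs after imaging, since discarding dark ones loses the cases you need.
5. Score presence, number and size of foci on evenly spaced hematoxylin and eosin sections, since size can change independently. Verify ambiguous foci with a human tumor marker.
6. Recut negatives to expose sparse sampling, and calculate the luminescent share of histology-positive lungs to measure imaging sensitivity.
7. Size arms from histological rates a and b, with mean m: n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². Detecting 55% versus 25% takes 41 evaluable mice each, at 80% power and two-sided 5% significance.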